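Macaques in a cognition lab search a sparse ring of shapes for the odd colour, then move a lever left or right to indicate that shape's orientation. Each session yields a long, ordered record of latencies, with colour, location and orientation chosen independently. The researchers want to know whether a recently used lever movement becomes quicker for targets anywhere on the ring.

Suppose each movement leaves a trace, retaining a fraction λ per trial and acting at distance d with strength g(d). Writing R_k = ±0.5 for agreement or disagreement k trials ago, the traces add to H = Σ R_k λ^(k−1) g(d_k). Regress latency on H plus colour and location history, comparing AIC for constant g, g vanishing beyond zero distance, and g = exp(−d/σ).

Consecutive-trial comparisons measure only the first term, so they cannot establish how far older traces reach. Therefore also estimate other-location benefits for each of lags 1–8 jointly. Delayed transfer has only slight human evidence, and this checks it in monkeys.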